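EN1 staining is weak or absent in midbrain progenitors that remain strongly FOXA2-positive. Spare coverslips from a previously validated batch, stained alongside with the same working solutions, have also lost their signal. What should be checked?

Suspect the EN1 primary antibody first. Signal loss in the validated batch points to the staining, so keep the cultures.

- Make a fresh dilution from an untouched aliquot or another lot, and incubate overnight at 4°C.
- Check the secondary's species match and the imaging channel, since FOXA2 only validates its own. Test both with a reliable primary from the same host as anti-EN1.
- Remake the blocking and permeabilization buffers, typically 5% donkey serum and 0.1 to 0.3% Triton X-100. Strong FOXA2 staining can survive conditions that lose a weaker signal.

On validated coverslips, compare fresh primary alone, fresh secondary alone and everything fresh. If all fail, the stored coverslips may have deteriorated, so check EN1 by qPCR against validated material before judging the new batch.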